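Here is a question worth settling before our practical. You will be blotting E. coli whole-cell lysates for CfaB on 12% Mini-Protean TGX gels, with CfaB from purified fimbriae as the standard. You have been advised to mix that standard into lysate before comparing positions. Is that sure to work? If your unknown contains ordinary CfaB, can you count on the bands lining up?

For this protein on these gels, yes, expect them to line up closely. CfaB in whole-cell lysate consistently runs above purified CfaB, and mixing brings the standard to about the native position. Judge by the pure standard alone and you could call ordinary protein modified.

We do not know what in the sample slows it, but the remedy does not depend on knowing. A matched mixture carries the same cellular material, buffer and load as your unknown.

So take care over the matching. Use a CfaB-negative lysate in the same buffer and at the same cell density. Put 500 ng of standard into it, and prepare another 500 ng alone. Include plain negative lysate to show background. Mix everything 1:1 with 2x Laemmli buffer and load equal volumes.

Will this hide a real size difference? No. A tag or an uncleaned precursor's signal peptide still adds mass after mixing. At the bench, load the mixture between the pure standard and your unknown, and record a band level with the mixture as running where CfaB should.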